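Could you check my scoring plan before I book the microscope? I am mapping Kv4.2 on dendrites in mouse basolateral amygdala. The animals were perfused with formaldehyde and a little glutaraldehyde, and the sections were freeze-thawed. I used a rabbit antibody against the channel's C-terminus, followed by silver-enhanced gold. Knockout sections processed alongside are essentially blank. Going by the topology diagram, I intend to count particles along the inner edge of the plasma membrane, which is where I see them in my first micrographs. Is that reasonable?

Yes, count along the inner edge as planned.

A topology diagram can mislead when an antibody's labeling in fixed tissue departs from the position of its immunogen. That happens with the Kv4.2 monoclonal K57/1, which was raised against an extracellular loop but specifically labels the cytoplasmic side in aldehyde-fixed rodent amygdala. With that reagent, counting only on the predicted side would discard most of the signal.

Your antibody, however, is directed against the C-terminus. That region is intracellular, C-terminal labeling of Kv4.2 appears on the cytoplasmic side in such tissue, and your own images agree. The blank knockout shows that the signal depends on the channel. You have no discrepancy that calls for further validation.

Select dendrites whose membranes are cleanly cross-sectioned. Before counting, set a distance limit that allows for the size of the antibodies and the enhanced particle, and apply it to every profile. Divide the number of particles within that limit by the membrane length examined. Score the knockout in the same way to estimate background, and draw the label on the cytoplasmic side in your summary figure.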